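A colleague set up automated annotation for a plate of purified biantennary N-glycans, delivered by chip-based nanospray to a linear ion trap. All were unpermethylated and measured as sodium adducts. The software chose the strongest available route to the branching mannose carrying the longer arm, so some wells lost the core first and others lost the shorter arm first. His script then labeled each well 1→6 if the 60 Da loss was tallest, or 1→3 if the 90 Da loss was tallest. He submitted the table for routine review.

The table needs reanalysis, because the script lets the software's choice of route decide the label. With core removal last, a longer 6-arm yields losses of 60, 90 and 120 Da at approximately 5:3.5:1 and is labeled correctly. With 3-arm removal last, the very same glycan yields approximately 4:6:1 and is labeled 1→3.

He should extract the precursor history for every well and add a column recording the final cleavage. The script should test for 1→6 against 5 : 3.5±1 : 1±0.5 where the core went last, and against 4 : 6±1 : 1±0.5 where the arm went last. It should reserve 1→3 for a 90 Da loss at least five times both remaining losses. Wells between the appropriate range and that threshold should be flagged as possible mixtures, although unflagged wells may still hold a minor isomer.

Any well whose label changes should be reacquired from the intact glycan with the opposite order enforced. Movement from 4:6:1 to 5:3.5:1 supports the corrected label. Since the reference values have not been widely verified, the plate should also include a known glycan measured by both routes.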